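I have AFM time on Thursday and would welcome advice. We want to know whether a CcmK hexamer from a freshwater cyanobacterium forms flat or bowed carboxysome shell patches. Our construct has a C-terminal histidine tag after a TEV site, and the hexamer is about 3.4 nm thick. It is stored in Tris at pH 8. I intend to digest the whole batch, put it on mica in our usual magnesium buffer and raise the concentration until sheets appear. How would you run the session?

Please leave the batch uncut. The tag and linker can tether the sheet slightly above the negative mica, where it can bend. Cleaved protein may not adsorb, and recovering adsorption with magnesium and more protein can give flat sheets, probably because direct adhesion pulls them down. You could then mistake a bowed assembly for a planar one.

1. Find the tagged face on your structure. It will probably point toward the mica.
2. Exchange into MES or phosphate at pH 6.5 without divalent cations. Histidines have little charge at pH 8, and these buffers also favor extended curved assemblies of carboxysome proteins.
3. Apply 50–100 ng to fresh mica. Aim for islands with bare surface between them as your height reference. Coverage rises abruptly, so if nothing binds, try pH 6.0 or slightly more protein before magnesium.
4. Rescan over tens of minutes, up to about an hour, adjusting time and monovalent salt as needed. Skip glutaraldehyde, which can disrupt sheets, and do not average scans taken minutes apart, since patches remodel.
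5. Measure layer height. A tethered layer should exceed your 3.4 nm by very roughly a nanometer, whereas a directly adsorbed one should be close to it.
6. Draw sections through single patches and calculate slope as arctan(rim rise / horizontal distance). Relief well below one hexamer thickness argues against stacking, and bowing in isolated islands argues against crowding.
7. If you can make more constructs later, see whether the bowing survives another linker or a short lysine tag, and whether a relative with the same tag stays flat.

The evidence comes from one protein family and does not separate the effects of tag removal, magnesium and loading, so those controls are worthwhile. Your protein may stay flat even when tethered. If it bows, you may not resolve its subunits, and you will not yet know that it bows in cells.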